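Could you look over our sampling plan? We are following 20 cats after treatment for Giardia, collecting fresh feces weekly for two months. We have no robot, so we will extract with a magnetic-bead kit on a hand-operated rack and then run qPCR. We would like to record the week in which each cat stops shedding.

Your cats could appear cleared too soon, because bead extracts of cat feces are often inhibited. Before lysis, vortex 100 mg with 1 mL of 2:1 chloroform:methanol in a hood. Centrifuge, pour both liquids into halogenated waste, dry every solid at 40°C, and begin your kit. DNA should mostly stay put, and you may gain three cycles or so. Manual racks are untested, so check on split samples that inhibition falls and positives come up no later. Dilute or repurify any negative extract that still delays spiked DNA over three cycles relative to water.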